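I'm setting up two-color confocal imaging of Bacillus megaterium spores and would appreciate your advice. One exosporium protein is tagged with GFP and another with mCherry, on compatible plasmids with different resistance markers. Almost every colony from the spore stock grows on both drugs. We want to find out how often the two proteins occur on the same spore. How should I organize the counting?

First move both fusions into one neutral chromosomal locus, in single copy and in tandem, with their native promoters and a terminator between them. Double resistance does not guarantee double labeling. Two plasmids give a mixture of two-color, one-color and dark spores that you could mistake for biology. Integration should sacrifice brightness for consistency. Then select a few hundred spores by transmitted light, score each channel against untagged spores, and divide the double positives by everyone selected. Supporting evidence is narrow, so check each color's labeled fraction across independent preparations.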